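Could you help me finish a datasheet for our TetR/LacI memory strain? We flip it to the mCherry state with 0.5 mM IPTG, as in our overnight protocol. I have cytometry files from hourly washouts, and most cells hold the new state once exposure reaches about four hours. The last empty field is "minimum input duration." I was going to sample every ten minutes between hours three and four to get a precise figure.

That figure could look precise while overstating the minimum severalfold. Your overnight dose need not be the one that switches cells fastest, and five times as much can sometimes turn hours into about 30 minutes. More IPTG probably disables LacI sooner and more completely, though the evidence is limited and your strain needs its own test.

Spend those samples on 0.5, 1.25, 2.5 and 5 mM, each for 15, 30, 60 and 240 minutes. Keep the upper doses, since a small increase can miss the threshold, and confirm that growth is normal.

Wash twice and allow several doublings without IPTG. Treat a construct lacking the feedback repressor identically. If it stays red, carryover or leftover mCherry may be posing as memory. Gate against uninduced cells, because pulsed cells can be dimmer than overnight ones.

Choose the switched fraction your users need and find the earliest time each dose reaches it. Go higher until the benefit ends or growth suffers, and only then use ten-minute spacing. Fill the field with duration, concentration, fraction switched and time since washout.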